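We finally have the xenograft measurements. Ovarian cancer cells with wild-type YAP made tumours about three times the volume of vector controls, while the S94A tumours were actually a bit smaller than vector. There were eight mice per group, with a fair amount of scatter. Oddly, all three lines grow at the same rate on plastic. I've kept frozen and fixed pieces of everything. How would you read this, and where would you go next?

I'd read this as YAP promoting tumour growth and needing the region around S94, provided the mutant was expressed as well as wild type. TEAD is the likeliest partner, but S94A can also weaken association with SRF, so you need TEAD depletion to show dependence. Whether SRF matters outside basal-type mammary cells is uncertain. I wouldn't make anything of S94A being smaller than vector yet. A mild dominant negative effect is possible, but scatter could easily explain it. Compare log volumes across the growth curves with a mixed model, and check against tumour weights.

Equal growth on plastic isn't odd. Stiff plastic and full serum already activate endogenous YAP, so extra adds little. In the mouse, my first bet is better survival or proliferation in soft, stressful surroundings, followed by recruitment of vessels, fibroblasts or macrophages. The curves may help, as an earlier start with parallel slopes on a log scale suggests better engraftment, while a steeper slope suggests a continuing advantage.

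Start with the tissue you have. Blot for YAP or its tag in the tumours and injected lines, stain for nuclear YAP, and measure CTGF, CYR61 and ANKRD1 with human-specific primers. They should rise only with wild type. Then do H&E, Ki67, cleaved caspase 3 and CD31, adding alpha-SMA and F4/80 if the stroma differs. The H&E will show whether the extra volume is tumour cells, stroma or fluid. Score blind and in viable regions, because bigger tumours tend to be more necrotic.

Alongside that, compare the lines in soft agar, suspension and low serum. If wild type wins there, you have a cell-intrinsic effect and a cheap assay for it. If not, and the histology points to the host, run RNA-seq on four or five tumours per group, separating human and mouse reads to pair secreted factors with stromal responses.

For the next mouse experiment, I'd use independently derived pools and compare vector and wild-type YAP, each with control shRNA or shRNA against all the expressed TEADs. Try this first in the cheap assay if you have one, and confirm that CYR61 and ANKRD1 fall. Losing YAP's advantage over vector supports TEAD dependence. If it persists while those targets fall, test other partners, including SRF. If these were subcutaneous, an intraperitoneal model would be more relevant to ovarian cancer.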